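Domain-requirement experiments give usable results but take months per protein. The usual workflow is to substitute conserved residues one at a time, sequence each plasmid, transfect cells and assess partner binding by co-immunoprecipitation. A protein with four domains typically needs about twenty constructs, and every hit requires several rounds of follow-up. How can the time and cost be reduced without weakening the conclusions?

Map at the domain level first, then make only a few structure-guided point mutants. This usually cuts twenty constructs to eight or ten, and strengthens the conclusions because conserved residues are often buried, so mutating them may simply unfold the domain. Left in place, a damaged domain can impair a protein that would work without it.

I would proceed as follows:

- Predict the complex with AlphaFold to choose domain boundaries and candidate contacts. Treat a confident interface as a hypothesis, and a failed prediction as uninformative.
- Make the wild type and four domain deletions in parallel, cutting at the edge of each fold and keeping the linkers, which may contribute to binding. Remove tandem copies together first. Then test the implicated domain alone, which adds sufficiency to necessity.
- Design two or three interface mutants, using established binding-dead substitutions where available. Charge reversals or small clusters of surface substitutions are more decisive than single alanines.
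- Order synthetic fragments or finished plasmids in batches, and verify them by whole-plasmid sequencing. Synthesis often costs less than the labour it replaces.
- Screen in 96-well format with NanoBRET, NanoBiT or a LUMIER pull-down, controlling for expression. Test tag positions with the wild type first, and include a nonbinding control.

A deletion that still binds at comparable expression shows that the domain is dispensable in that assay, even if a point mutant in it fails. Lost binding is more ambiguous, so try a second boundary before claiming a requirement.

Reserve co-immunoprecipitation for the two or three decisive constructs, with three independent replicates. Agree on the follow-up in advance so that it runs as one round: comparable expression, correct localization, retained binding to an unrelated partner as evidence of folding, and rescue in knockout cells at near-endogenous levels. The knockout background also prevents endogenous protein from bridging the interaction through oligomerization.

If no single deletion abolishes binding, suspect redundant contacts or a linker motif, and test the two halves of the protein. For a short linear motif, a peptide array is quicker than serial mutagenesis. Pooled mutational scanning becomes worthwhile when you need hundreds of variants and have a selectable readout, while claims of direct binding still need purified proteins.

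With shared vectors and a working assay, six to eight weeks is a reasonable target for the mapping, especially if you run several proteins together.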